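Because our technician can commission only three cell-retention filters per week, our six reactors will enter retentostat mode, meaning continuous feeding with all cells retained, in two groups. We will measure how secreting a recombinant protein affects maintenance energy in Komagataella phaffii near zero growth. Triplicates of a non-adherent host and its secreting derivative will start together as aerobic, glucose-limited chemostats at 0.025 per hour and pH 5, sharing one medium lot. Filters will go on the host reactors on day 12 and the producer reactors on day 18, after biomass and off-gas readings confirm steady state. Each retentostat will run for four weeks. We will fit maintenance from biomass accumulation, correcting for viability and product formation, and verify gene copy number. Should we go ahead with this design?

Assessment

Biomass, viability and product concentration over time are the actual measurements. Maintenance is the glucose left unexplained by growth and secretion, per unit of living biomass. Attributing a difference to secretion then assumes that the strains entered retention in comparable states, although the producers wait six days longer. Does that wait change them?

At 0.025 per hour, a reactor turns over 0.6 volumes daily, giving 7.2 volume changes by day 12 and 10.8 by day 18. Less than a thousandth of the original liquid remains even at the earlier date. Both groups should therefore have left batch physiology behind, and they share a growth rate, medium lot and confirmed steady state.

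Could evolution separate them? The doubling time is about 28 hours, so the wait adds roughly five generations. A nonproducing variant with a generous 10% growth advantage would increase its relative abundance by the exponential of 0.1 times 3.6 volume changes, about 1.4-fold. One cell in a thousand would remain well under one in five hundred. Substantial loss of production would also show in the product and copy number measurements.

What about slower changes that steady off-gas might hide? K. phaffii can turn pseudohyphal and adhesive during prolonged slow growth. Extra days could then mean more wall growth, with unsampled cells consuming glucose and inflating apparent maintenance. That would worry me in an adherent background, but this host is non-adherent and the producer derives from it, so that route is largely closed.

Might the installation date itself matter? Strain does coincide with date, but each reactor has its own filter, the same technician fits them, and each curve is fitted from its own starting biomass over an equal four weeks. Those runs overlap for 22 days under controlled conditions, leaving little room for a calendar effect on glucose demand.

Still, I have only excluded the routes I could name. Every producer has spent half again as long under glucose limitation, and the steady-state readings do not test its ability to adapt to near-zero growth. If that history matters, triplicates will simply reproduce the bias, and the fit cannot separate it from secretion.

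Whether it does matter cannot be calculated from these conditions. The experimental evidence for this yeast, which is sparse and lacks a mechanism, is that prolonged slow cultivation can leave cells with substantially higher maintenance and poorer viability in the retentostat. That would look just like the burden being sought. Switching a spare host culture late would give a first indication, but avoiding the difference is cheaper.

Do not run it as scheduled. Keep the filter dates and work backward from them, starting each reactor twelve days before its switch and confirming steady state as planned. Mix hosts and producers across the two dates. I am only moderately sure the extra days would do harm, but very sure that matching them is worthwhile.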